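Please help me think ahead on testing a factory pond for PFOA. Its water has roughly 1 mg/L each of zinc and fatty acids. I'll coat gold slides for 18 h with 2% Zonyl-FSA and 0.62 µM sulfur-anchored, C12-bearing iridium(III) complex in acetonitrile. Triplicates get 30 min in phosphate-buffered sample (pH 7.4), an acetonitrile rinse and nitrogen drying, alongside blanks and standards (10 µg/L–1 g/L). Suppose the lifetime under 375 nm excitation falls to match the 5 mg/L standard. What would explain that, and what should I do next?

If this result proved wrong despite good blanks and standards, the likeliest weak point would be the 30 minutes in pond water, since clean standards cannot reveal what else reaches the coating.

Zinc and fatty acids are the known candidates. Your apparent 5 mg/L PFOA is about 12 µM, against 15 µM zinc and roughly 4 µM long-chain fatty acid. Zinc has a filled d shell and is redox-inactive, so it is a poor quencher, and phosphate further lowers its free concentration. Fatty acids could associate with the C12 chains, but they mix poorly with fluorocarbons and face an acetonitrile rinse. They would need to be about three times as effective as PFOA per molecule to explain the signal, when they are probably much weaker.

Other fluorinated surfactants are more credible mimics, because a lifetime cannot identify the molecule responsible. However, they would probably also need to be present at mg/L levels, and nothing you describe points to that. The factory's chemical inventory would help you check.

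The likeliest explanation is PFOA at roughly 5 mg/L, disturbing or displacing the Zonyl around the iridium and leaving it more exposed to quenching. Treat that number as a screening estimate, given a calibration spanning five orders of magnitude. Next, run a dilution and a PFOA spike to check that the pond water follows your curve, and send a sample in polypropylene, with a field blank, for LC-MS/MS of PFOA and related PFAS. Warn the laboratory about the concentration, and meanwhile treat the pond as heavily contaminated and hold any discharge.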